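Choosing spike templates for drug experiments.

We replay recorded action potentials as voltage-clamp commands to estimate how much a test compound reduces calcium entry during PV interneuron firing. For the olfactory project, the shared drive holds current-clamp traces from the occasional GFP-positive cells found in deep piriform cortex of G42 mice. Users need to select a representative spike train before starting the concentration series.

Such traces come from whichever cells express the transgene locally, and sparse expression can mark another cell type.

1. Compare them with piriform PV-Cre recordings, because piriform G42 cells typically adapt, with roughly 450 MΩ resistance, 1 ms spikes and 70 Hz maximum firing.
2. If they differ, take the template from PV-Cre cells, whose spikes last about 0.4 ms at half-height. A broader command would distort calcium entry and potentially the drug effect.
3. Match ages when comparing, because these figures rest on limited juvenile data.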